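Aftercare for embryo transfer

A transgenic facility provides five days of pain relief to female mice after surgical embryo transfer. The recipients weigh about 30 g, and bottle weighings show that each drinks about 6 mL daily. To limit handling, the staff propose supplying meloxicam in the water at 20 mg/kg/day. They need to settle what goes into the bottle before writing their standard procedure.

The usual calculation, dose × weight ÷ intake, gives 20 × 0.030 ÷ 6 = 0.1 mg/mL, but it fixes only the daily total. Mice take most of their water in darkness, so daytime cover depends on how slowly the drug disappears.

Calculate the fraction remaining as 0.5^(hours without intake ÷ half-life). Meloxicam's half-life in mice is about 2.3 hours, leaving 16% after six hours and 3% after twelve. Expect concentrations to sink below the estimated therapeutic range during the day. That range comes from dogs and cats, so a lapse in pain relief is plausible but unconfirmed.

A stronger solution adds danger. Five days at the proposed dose can already inflame the stomach and intestine, and females are particularly liable to marked weight loss and occasionally peritonitis.

The facility should therefore select another drug or route with its veterinarian. Carprofen has better support for use in water, provided its efficacy and suitability for recipients are confirmed. The operation and early recovery require their own analgesia.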